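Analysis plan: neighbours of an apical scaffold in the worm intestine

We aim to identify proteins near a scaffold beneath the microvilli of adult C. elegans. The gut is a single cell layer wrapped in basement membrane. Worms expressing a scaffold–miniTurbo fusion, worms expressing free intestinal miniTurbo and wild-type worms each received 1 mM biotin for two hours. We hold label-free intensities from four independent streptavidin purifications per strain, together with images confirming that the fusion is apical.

**Suitability of the data.** We will analyse the existing samples by standard differential enrichment. Labelling of remote basement membrane is a hazard of peroxidase tags, whose radicals can overshoot the bait unless substrate or reaction time is reduced under imaging guidance. Because miniTurbo is a ligase and generates no radicals, that calibration is unnecessary here, despite the high biotin concentration.

**Processing.** We will remove decoys and common contaminants, retain proteins quantified in at least three scaffold purifications, and normalise log2 intensities. Proteins never detected in a control will be listed separately for that comparison.

**Testing.** Enrichment will equal the scaffold mean minus the control mean, calculated against each control strain. We will apply moderated t-tests with Benjamini–Hochberg correction. Candidates must exceed twofold enrichment with an adjusted P value below 0.05 in both comparisons. Wild-type worms account for endogenous biotinylation, and the free enzyme accounts for general cytoplasmic labelling.

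**Interpretation.** Recovery of known apical proteins will serve as a quality check. We will report hits as candidate neighbours and examine priority proteins by fluorescent tagging.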